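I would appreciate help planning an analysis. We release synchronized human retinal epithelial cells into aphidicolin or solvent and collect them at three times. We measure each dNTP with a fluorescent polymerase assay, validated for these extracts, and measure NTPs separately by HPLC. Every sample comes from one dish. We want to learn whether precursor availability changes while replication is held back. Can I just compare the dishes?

A dNTP pool reflects consumption as well as production. Aphidicolin inhibits replicative polymerases without directly targeting ribonucleotide reductase, so unspent precursors may build up. Comparing dishes could conceal this if treated dishes hold fewer intact cells. Dividing by NTPs could also suggest a false shortage if arrested cells gain NTPs.

Set up companion dishes for intact cell counts, viability and DNA content at each time, and include the lowest dose that slows replication. Convert your signals into amounts for all eight nucleotides.

Next, calculate summed NTPs per intact cell. Where drug and solvent agree, divide each dNTP by summed NTPs and express it relative to solvent. Where they differ, compare dNTPs per intact cell. Show absolute amounts as well.

Gains in most pools argue against starvation, while several large losses suggest limited supply. Consult the DNA profiles, because controls will move on while treated cells linger in early S phase.

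Accumulation is not seen consistently across laboratories, so test each of the four pools again in an independent release.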